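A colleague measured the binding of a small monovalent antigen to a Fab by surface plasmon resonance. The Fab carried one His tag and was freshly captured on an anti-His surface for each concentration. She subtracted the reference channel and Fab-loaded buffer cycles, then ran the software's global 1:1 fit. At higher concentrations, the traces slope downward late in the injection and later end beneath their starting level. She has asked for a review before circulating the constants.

The constants should wait, because simple 1:1 binding cannot produce those shapes. Her subtraction assumes that Fab leaves equally fast with and without antigen. Binding itself can apparently dislodge additional Fab, which no antigen-free blank can reproduce. Since SPR follows mass, a 1% loss of Fab cancels roughly a quarter of the maximum signal from a 2 kDa antigen. The early plateau then distorts ka, and a model obliged to return to zero tends to inflate kd.

She should first inspect the reference channel, since binding there can also drive subtracted curves downward. If it is clean and the distortion grows with concentration, she should replace the global fit with separate fits of the two phases.

For association, she should discard everything after each plateau and fit the remainder to R = Req × (1 − exp(−kobs × t)). A straight line through kobs against molar concentration C has slope ka.

For dissociation, she should restart the clock when injection stops and use R = A × exp(−kd × t) + offset. The offset must be free to go negative, as the surface now carries less Fab. KD is then kd/ka. Should the rates be too fast to resolve, she can report KD alone by fitting the responses before the downturn to Req = Rmax × C/(KD + C), using the plateau values.

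I would accept the result if kobs is linear in concentration, the intercept agrees with kd, and kd shows no upward trend with concentration. It should also survive moving the windows and omitting the highest injection. These checks matter because the explanation is unproven, the correction has not been independently verified, and a constant offset only approximates ongoing loss. Unstable estimates or curved residuals call for a firmer attachment, such as biotin capture.

Her report should list exclusions, antibody format and capture method. Format and capture can both alter affinity, so she should measure the format her assay will use.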